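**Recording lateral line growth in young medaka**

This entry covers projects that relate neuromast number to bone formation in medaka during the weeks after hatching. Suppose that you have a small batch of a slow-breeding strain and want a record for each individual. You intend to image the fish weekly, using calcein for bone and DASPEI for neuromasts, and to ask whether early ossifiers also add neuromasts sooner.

Most people would begin by restaining every fish weekly. In developing sticklebacks, calcein tolerates that schedule, but repeated DASPEI makes neuromast labelling unreliable. This is anecdotal, differs from lab to lab, and is not established for medaka, so test it before committing scarce fish.

1. Confirm that one stain shows each structure clearly. The stickleback recipes are a starting point: 0.2% calcein for 10 minutes, then 0.025% DASPEI for 15 minutes one to two days later, both in zebrafish embryo medium.
2. Restain a pilot group over your entire planned schedule, because a short test could miss a late decline.
3. At each session, compare neuromast counts and brightness with those of stage-matched siblings new to DASPEI. This separates staining history from development.
4. Match handling, anaesthesia and imaging, since these could also affect the signal.

If both groups fade, investigate stage, handling and dye. If only restained fish fade, use DASPEI once per fish across a size range and follow bone separately with calcein, giving up individual neuromast histories. If both label well and match throughout, proceed with weekly imaging.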